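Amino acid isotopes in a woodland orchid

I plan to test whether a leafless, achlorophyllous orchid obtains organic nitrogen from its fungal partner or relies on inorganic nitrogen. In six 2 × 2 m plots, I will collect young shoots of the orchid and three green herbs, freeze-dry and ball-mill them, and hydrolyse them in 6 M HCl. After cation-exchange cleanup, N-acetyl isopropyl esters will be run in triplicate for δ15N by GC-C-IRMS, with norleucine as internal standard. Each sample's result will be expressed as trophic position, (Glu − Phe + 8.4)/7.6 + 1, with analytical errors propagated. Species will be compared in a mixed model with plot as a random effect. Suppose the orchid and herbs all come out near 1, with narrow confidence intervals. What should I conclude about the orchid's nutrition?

It helps to start with what this index records. Glutamate becomes enriched in nitrogen-15 relative to phenylalanine when a consumer breaks down amino acids and excretes the lighter nitrogen. A value near 1 means that the spacing between the two resembles that of a typical vascular plant, which does not directly identify the form of nitrogen taken up.

The chemistry is unlikely to explain your result. Acid hydrolysis converts glutamine to glutamate, but that is usual for this index, and phenylalanine survives well. Differences in soil nitrogen baseline largely cancel within each sample. The herbs coming out near 1 also suggest that the method and the plant constant work reasonably at your site.

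The difficulty is that organic nutrition can give the same value. The orchid might digest fungal material, release ammonium internally and rebuild its amino acids, thereby resetting the spacing through its own plant metabolism. It might likewise receive mainly glutamine or arginine and make its own phenylalanine. Alternatively, it could incorporate fungal amino acids with little alteration and, because it excretes very little nitrogen, show no trophic step. It would then inherit the spacing of the fungal supply, which you have not measured and cannot assume to be that of a consumer. The 8.4 offset also partly reflects phenylalanine use for lignin and other phenolics, which may differ in a young, leafless shoot. Narrow confidence intervals cannot separate these routes from inorganic uptake.

I would conclude only that the orchid shows no detectable trophic enrichment over the herbs on this index, leaving its nitrogen source unresolved. I am confident that reading this as reliance on inorganic nitrogen risks a false conclusion, particularly in a plant that must already obtain its carbon from a fungus. To pursue the question, I would supply carbon-13 and nitrogen-15 labelled amino acids in a compartment accessible only to hyphae, then look for both labels within the same orchid amino acid molecules.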